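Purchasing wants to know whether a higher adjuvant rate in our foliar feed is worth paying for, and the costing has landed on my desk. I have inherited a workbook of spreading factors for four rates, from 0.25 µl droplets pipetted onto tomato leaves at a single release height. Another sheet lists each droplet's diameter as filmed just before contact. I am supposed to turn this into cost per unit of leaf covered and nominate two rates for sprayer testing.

These numbers come from someone measuring a falling droplet's outline, measuring its patch, and dividing the second by the first. The outline includes any air trapped during pipetting, and bubbles can be more common with more surfactant. A droplet that is one-quarter air loses roughly a tenth of its score for the same patch. If I cost the ratios as they stand, I could reject the rate that covers best.

So I need areas first. Provided the patches were measured at the same settled time, I'll recover D = β × D₀ using each droplet's own filmed diameter, then take A = πD²/4, assuming roughly circular footprints. Multiplying by the nominal diameter would simply carry the bias into my costing. I'll divide the price of 0.25 µl of each mix by its mean area, and show the extra area bought at each step.

That volume corresponds to (6V/π)^(1/3) = 0.782 mm. Support for the bubble explanation is narrow, so I'll request the clips of oversized droplets and look. My two nominations will be provisional, because nozzles may rank the rates differently.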